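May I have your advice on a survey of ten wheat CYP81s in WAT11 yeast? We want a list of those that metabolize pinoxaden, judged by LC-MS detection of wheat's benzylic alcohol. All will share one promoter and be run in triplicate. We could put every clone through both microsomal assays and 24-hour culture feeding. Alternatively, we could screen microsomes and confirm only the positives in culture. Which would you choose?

Both designs recognize activity by a single early product, and the second also lets a single assay veto a candidate. A negative is weak evidence when the product can be used up before you look, or when the activity shows itself only in certain preparations.

Both apply to you. An enzyme can appear inactive toward pinoxaden in microsomes yet metabolize it in live yeast, so the shortcut could drop true positives. And during a day in culture the alcohol can be oxidized onward, probably by the P450 or host dehydrogenases, with the effectively irreversible last step defeating yeast's reductases. Even your fuller design could then produce an empty list.

Run every clone both ways, and change what counts as a hit. In the 24-hour medium, expect the carboxylic acid at m/z 347.160, quite possibly with no alcohol at all. Search both kinds of sample for that ion, for 333.181 and for the aldehyde at 331.165. Peaks may be small, so insist on an excess over empty vector and on confirmation by fragmentation or a standard.

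Don't economize by dropping the microsomes instead. Maize CYP81A9, for instance, can hydroxylate nicosulfuron in microsomes while showing no product in culture. List an enzyme if either assay gives a confirmed product, and where they conflict, equalize the herbicide doses and measure uptake.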